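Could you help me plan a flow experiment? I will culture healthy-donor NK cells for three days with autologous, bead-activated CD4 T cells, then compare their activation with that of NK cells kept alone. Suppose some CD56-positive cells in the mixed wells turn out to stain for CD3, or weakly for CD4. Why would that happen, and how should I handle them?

Expect it. In these cultures, roughly 5–40% of NK cells become CD3-positive, and many stain dimly for CD4. The CD3 probably passes across during contact, though shed vesicles or debris could supply it. The origin of the CD4 is unknown. A CD3−CD4− gate would discard these real NK cells while sparing nearly all your controls.

Check the purity of your NK cells, label them with CFSE and wash before mixing. In every well, analyse live, CFSE-positive singlets. Set aside events with T cell levels of CD4 as suspected doublets or contaminants, and keep the other CD3-positive and CD4-dim events.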